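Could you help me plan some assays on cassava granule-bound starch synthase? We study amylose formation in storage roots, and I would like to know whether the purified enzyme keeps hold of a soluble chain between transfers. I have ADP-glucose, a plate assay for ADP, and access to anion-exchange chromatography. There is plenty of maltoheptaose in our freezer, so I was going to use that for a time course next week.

Above all, obtain an acceptor of at least eight glucose units and run it beside maltotriose. Granule-bound synthase can switch behavior with length. The barley enzyme looks distributive on short chains, piles up seven-unit chains, and seems processive from about eight, where it works around three times faster. With maltoheptaose alone, quickly reused products could pass for retained ones.

That boundary rests on one enzyme, so locate cassava's yourself. Measure initial rates across your available lengths at one subsaturating molarity, and choose the long acceptor at or above any jump.

Start both reactions with 5 mM acceptor and 7.5 mM ADP-glucose. Sample early and continue until donor depletion, giving maltotriose's products time to cross the boundary.

Insert your relative rates as k in dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) is the concentration of length n. Compare this distributive prediction with each reaction at the same glucose incorporation. Look for an unexplained early tail, then check whether the multiply extended fraction of the long acceptor's products stays positive when extrapolated to zero conversion.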